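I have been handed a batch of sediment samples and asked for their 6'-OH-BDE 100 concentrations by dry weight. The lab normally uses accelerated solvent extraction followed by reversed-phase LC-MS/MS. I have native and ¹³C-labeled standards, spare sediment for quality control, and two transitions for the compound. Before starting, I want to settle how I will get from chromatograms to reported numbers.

My instinct is to integrate whatever matches the solvent standard, but that would discard analyte. This congener and its label both convert, probably by rearrangement, into an unidentified OH-pentaBDE that runs a little earlier in the same transitions. Accelerated solvent extraction increases the conversion, so standards understate it. If I dismiss that peak as interference, I lose roughly the converted fraction of my signal and risk false negatives. I need to count both peaks in both channels.

First, I will add the label before extracting. Comparing an extracted matrix spike with a solvent standard will show me the product's retention offset and how much converts, for which there is no established figure.

Next, I will set a window wide enough for both peaks and any drift. Sediment shifts retention, so the labeled channel must tell me where the pair sits in every injection.

I will accept a native peak only if it coelutes with its labeled partner and shows the confirmation transition. Other peaks stay out, since other OH-pentaBDEs share these transitions. Even when the parent is missing, I will inspect the product position.

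For every standard, blank and sample, I then calculate:

R = (native parent area + native product area)/(labeled parent area + labeled product area).

I fit the standards to R = a × (native/labeled concentration ratio) + b. The concentration in ng/g is [(R − b)/a] × M/W, with M the ng of label added and W the grams of dry sediment.

I am assuming, without proof, that parent and product respond similarly. I will compare the product's share between channels, because disagreement suggests unequal conversion, an impure standard or a coeluting isomer. Product-only detections get flagged. Results could still be nearly twofold low, so I will run native matrix spikes and report recoveries from summed areas. Other congeners keep single-peak integration unless extracted spikes show the same behavior.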